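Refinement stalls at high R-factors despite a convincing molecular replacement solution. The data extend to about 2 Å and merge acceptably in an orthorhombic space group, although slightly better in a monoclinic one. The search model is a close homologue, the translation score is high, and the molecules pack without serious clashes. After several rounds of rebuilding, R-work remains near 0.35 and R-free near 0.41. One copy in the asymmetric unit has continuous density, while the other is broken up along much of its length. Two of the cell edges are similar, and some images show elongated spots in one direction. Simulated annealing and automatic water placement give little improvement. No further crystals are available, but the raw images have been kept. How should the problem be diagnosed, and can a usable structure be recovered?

The likeliest problem is a monoclinic crystal mimicking orthorhombic symmetry, probably with twinning, and that is often recoverable.

- Reprocess in P1 and run Pointless and Xtriage. Repeat molecular replacement in each monoclinic setting using the good copy, or use Zanuda. Recheck screw axes and copy number.
- If the L-test indicates twinning (mean near 0.375 rather than 0.5), refine with the twin law, keeping twin-related reflections in the same free set.
- A strong off-origin Patterson peak suggests translational pseudosymmetry, which can mask twinning. Rerun Phaser with that correction. Combined with streaks, it may indicate lattice translocation, requiring intensity correction.
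- If spots are split, integrate two lattices in DIALS or omit the worst images.

Judge success by improved density, since twin refinement lowers R-factors by itself. If disorder persists, interpret only the good copy, cautiously.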